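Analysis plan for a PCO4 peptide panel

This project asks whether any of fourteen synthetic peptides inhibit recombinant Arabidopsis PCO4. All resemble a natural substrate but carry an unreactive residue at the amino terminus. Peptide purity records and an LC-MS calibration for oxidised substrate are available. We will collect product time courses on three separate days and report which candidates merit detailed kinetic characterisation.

Inhibitor calls will rest on reactions in which candidate and substrate reach PCO4 simultaneously. Conventional preincubation is unsuitable as the primary test because unreactive mimics can boost this enzyme several-fold, concealing or reversing inhibition. Matching the vehicle's waiting time cannot compensate for a change that requires the mimic. Preincubation will be a secondary condition, and the two will never be pooled.

Reactions will be assembled from a twofold enzyme stock with Fe(II) and ascorbate and a twofold substrate stock with TCEP. Candidates will enter the substrate stock for the primary condition and the enzyme stock for the secondary one. Both conditions will include vehicle and unrelated-peptide controls. Stocks will stand separately at 25 °C for six minutes before being mixed one to one, giving 200 µM candidate, 20 µM substrate, 0.1 µM PCO4, 20 µM Fe(II), 1 mM ascorbate and 5 mM TCEP at pH 8. We will avoid anaerobic premixing with substrate, which can also prime the enzyme.

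Aliquots taken at 0, 0.5, 1, 1.5, 2 and 5 minutes will go into formic acid. Linear fitting windows will be set per condition to allow for earlier depletion in accelerated reactions.

The endpoint is R, the candidate rate divided by the corresponding vehicle rate. Candidates will advance when primary R is lower than one by more than control scatter. Confirmatory dose-response assays will also use simultaneous addition. Values close to one will not be reported as absence of binding, since enhancement may not be fully eliminated.

Secondary R above primary R will be read as possible priming, and the reverse as possible slow inhibition. Before describing activation, we will require enhancement beyond that of unrelated peptides and compare absolute rates with freshly diluted PCO4 to assess protection against activity loss.

We will not claim a conformational mechanism, which is plausible but unproven, or extend our conclusions to other enzymes, unrelated small molecules or covalent inhibitors.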